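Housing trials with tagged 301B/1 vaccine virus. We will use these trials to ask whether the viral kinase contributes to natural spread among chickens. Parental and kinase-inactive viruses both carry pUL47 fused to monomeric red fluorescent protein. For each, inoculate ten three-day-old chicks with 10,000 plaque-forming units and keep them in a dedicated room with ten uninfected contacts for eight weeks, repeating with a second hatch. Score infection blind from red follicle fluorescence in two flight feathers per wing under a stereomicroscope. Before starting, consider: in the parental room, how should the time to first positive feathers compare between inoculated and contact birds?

Your two groups share a room and a virus, but their infections start at different times. Inoculated chicks receive a large dose on day zero, and the virus then has to pass through lymphoid tissue to the follicles. Contacts must wait for those birds to shed infectious dander, inhale enough of it, and then complete a similar journey themselves.

The main concern is that fluorescence might miss contacts through faintness or slow arrival. However, pUL47 is strongly expressed in feather follicle epithelium, and brightness there depends mainly on local replication, whatever the route of entry. Sampling four feathers could miss early, patchy infection and delay a call by a week or so. To make transmission appear absent, the delay would have to consume the several spare weeks in your schedule, which is unlikely for the parental virus. The inoculated birds will also show you whether the tag is readable.

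The detection delay won't cancel exactly between groups, though. Contacts receive a smaller dose by a different route and are older when infected, with more mature immunity and fewer actively growing flight feathers. Those differences could lengthen and scatter their times, but would not reverse the order. Choose growing feathers with pulp where possible, and don't read the gap as an exact measure of when transmission occurred.

You should expect inoculated birds to turn positive first, at roughly one to three weeks after inoculation and fairly close together. The first contacts should follow about two to three weeks later, at roughly weeks three to five, with others accumulating through weeks six to eight and perhaps a few remaining negative. That lag is the normal signature of natural spread, and eight weeks should be long enough to see it and provide a sound benchmark for the kinase-inactive room.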